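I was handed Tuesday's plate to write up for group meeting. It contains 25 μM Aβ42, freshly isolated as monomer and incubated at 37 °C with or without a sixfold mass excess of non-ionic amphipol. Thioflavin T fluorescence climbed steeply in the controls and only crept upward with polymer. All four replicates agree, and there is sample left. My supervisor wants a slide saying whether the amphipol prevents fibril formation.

I can't answer until I have seen the samples. Monomer incubated with this polymer can produce abundant fibrils while fluorescence barely moves. The polymer may coat them and exclude the dye, although that is unproven, and every replicate would share the error. Oligomers made in detergent and then trapped in the same polymer can stay free of fibrils, yet their trace looks much the same. I'll examine both conditions at the same age by negative-stain electron microscopy and compare fibrils over several fields. For now, my slide will say only "reduced ThT fluorescence."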